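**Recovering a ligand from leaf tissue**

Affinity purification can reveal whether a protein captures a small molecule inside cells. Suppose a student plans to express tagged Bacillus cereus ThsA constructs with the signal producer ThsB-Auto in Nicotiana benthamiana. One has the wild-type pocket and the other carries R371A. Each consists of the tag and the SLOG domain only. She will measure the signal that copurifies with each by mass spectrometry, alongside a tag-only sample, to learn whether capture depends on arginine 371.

A wild-type and mutant pair is the usual design for this question, and it is appropriate here.

Pocket substitutions cause trouble when full-length ThsA is overexpressed in these leaves. Full-length R371A depletes more NAD+ than unstimulated wild type without any ThsB and kills the tissue, which disqualifies it as an inactive control. That depletion is carried out by the protein's NADase domain.

The student's constructs have no NADase domain. If the mutation loosens the SLOG domain's restraint on catalysis, there is no enzyme here to release. If it instead lets the pocket respond to a plant metabolite, there is still no enzyme to activate. The experiment is therefore an ordinary comparison of ligand recovery.

She should harvest the samples together, purify them under identical conditions, subtract the tag-only background and divide the recovered signal by the amount of recovered protein. She can keep R371A as her comparison and read a lower value as evidence that arginine 371 contributes to signal capture.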